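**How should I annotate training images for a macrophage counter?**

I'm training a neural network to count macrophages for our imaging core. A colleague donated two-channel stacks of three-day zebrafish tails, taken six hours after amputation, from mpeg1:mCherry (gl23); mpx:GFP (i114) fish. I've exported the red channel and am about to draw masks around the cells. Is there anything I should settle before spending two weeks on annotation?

**Best answer**

Most people would label every mCherry cell as a macrophage, but in gl23 that includes a subset of neutrophils. Your network would learn to overcount, and validation would hide it because the test labels would share the mistake.

Put the green channel back, both for annotation and as a model input. Check thresholds and bleed-through on fish carrying just one transgene. Then annotate in individual planes, since projections can merge neighbors, and use three classes:

- Red-only cells are macrophages. Include those with isolated green inclusions.
- Green-only cells are neutrophils.
- Cells with red and green spread evenly across the same cytoplasm are double-positives. Add them to the neutrophil output.

With your lines and timepoint, the third class could be around 15% of labeled cells, enough to raise a macrophage count by roughly a third. It is closer to 2% in mpx:mCherry; mpeg1:GFP fish, so revalidate whenever users bring different lines or injuries. Those are provisional figures, and your annotations will give you a local one. If you can get a short movie, check that the double-positives are rounder, quicker and more direct than the red-only cells.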